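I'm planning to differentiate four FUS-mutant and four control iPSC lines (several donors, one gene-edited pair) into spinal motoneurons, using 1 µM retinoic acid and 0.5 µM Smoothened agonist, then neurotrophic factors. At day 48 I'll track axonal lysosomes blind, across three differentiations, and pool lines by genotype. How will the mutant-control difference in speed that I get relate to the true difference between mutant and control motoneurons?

Your measurement will average over whichever axons you track, so unequal differentiation is worth considering. Retinoic acid and Smoothened agonist yield motoneurons along with some interneurons and progenitors, in proportions that vary by line. Tracking long axons already removes progenitors and glia from the comparison, leaving other neurons as the relevant contaminant. To create a false difference, they would need both a different lysosome speed and a consistently different abundance between genotypes. As a rough illustration, a 20-percentage-point imbalance in neurons whose lysosomes move 20% faster shifts the mean by only about 4%. That matters for a very subtle effect, but would not explain a deficit of 20 to 30%. Nothing here suggests such a systematic imbalance, and four lines per genotype should partly average out chance differences. If the defect is specific to motoneurons, the other axons would dilute it in proportion to their share. Staining sister cultures for ISL1 or ChAT with a neuronal marker would show how large that share is.

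Pooling also brings in donor background, and lines contributing more tracks could dominate the mean. With eight lines, this is probably a larger uncertainty than cell mixture, but it has no expected direction. Weight the lines equally or model line and differentiation explicitly, allowing for shared donors. Your edited pair then provides a useful check, because a similar difference within that pair argues against background as the explanation.

I would expect your pooled difference to be a fair estimate of the true difference in day-48 motoneurons under these culture conditions, with the right direction and approximately the right size for any substantial effect. It may be slightly diluted by other neurons, but there is no reason to expect a large systematic distortion. Go ahead as planned, and report it with an interval based on variation between lines, showing the edited pair alongside.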